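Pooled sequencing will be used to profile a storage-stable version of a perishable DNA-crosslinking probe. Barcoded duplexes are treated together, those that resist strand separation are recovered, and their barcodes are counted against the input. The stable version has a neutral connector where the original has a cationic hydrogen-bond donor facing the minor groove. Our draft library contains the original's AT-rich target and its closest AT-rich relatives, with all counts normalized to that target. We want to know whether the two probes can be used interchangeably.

The main amendment is to widen the library to sites the original rejects. Its donor may reward AT-rich binding and also penalize guanine amino groups. Taking away both the reward and the penalty can carry the preference past neutrality to the opposite order. The stable probe could thus have all its reactive chemistry and still leave the draft library almost untouched. Normalizing to the original target would then mean dividing by something near background.

1. Each library member will contain one candidate site, with barcodes and handles checked for additional sites. We will add single and paired GC substitutions at the center, the reacting positions and the flanks, since exclusion may appear only with two changes.
2. Separate portions will receive fresh original probe, stable probe or solvent, in replicate. Buffer and pH will be matched as closely as stability allows.
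3. A known amount of precrosslinked standard will calibrate recovery, and barcodes will be read from a segment outside the crosslink. For each member, the crosslinked fraction will be its calibrated recovered amount divided by its input amount, corrected for solvent background.
4. An exposure series will identify each probe's best substrate, wherever it falls in the library. We will analyze an exposure that leaves that member unsaturated and rank members within each probe, because equal concentrations need not be equal effective doses.
5. Each probe's highest and lowest ranked members will be treated individually with both probes. Heating, piperidine cleavage and fragment mass spectrometry will identify modified bases and reveal one-strand adducts that the selection discards.
6. Intact crosslinked duplexes will be checked for the predicted mass gain, which cannot resolve isomers.

We will call the probes interchangeable for sequence-dependent work only if they favor the same members, reject the same members and modify the same bases. The case for reversal rests on scant evidence from short duplexes, so this design allows for it without presuming it.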